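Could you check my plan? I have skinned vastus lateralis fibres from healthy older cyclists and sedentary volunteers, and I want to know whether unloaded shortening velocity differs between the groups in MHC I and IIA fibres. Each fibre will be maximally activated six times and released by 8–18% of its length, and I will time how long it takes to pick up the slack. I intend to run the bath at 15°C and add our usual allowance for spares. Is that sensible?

Yes. Cooling to protect fast fibres is generally unnecessary when length changes are tiny, around 0.05%. With glutaraldehyde-fixed ends and a first activation at 15°C, both types then tolerate about three minutes of activation at 37°C, with roughly 5% lost.

Your releases, however, are 8–18% and repeated, so you cannot count on that survival. Go ahead at 15°C with your usual spares. Divide the number of usable fibres you need by the fraction that normally passes your slack tests, treat both groups identically, and report the velocities as values at 15°C.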